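When does measuring more of a specimen reveal less?

In inner-ear hair cells loaded with a calcium dye, blocking mechanical sensing dims the cytoplasm. The top of the cell stays bright, probably because organelles trap dye there. Outline the whole cell, and that steady glow makes the fall look modest.

Arabidopsis seedlings moved onto the carotenoid inhibitor fluridone make more branches on their existing root and fewer on root grown afterwards. Count along the whole root, and the gain can offset the loss.

Both measurements lump together regions that respond differently, and so understate the response.

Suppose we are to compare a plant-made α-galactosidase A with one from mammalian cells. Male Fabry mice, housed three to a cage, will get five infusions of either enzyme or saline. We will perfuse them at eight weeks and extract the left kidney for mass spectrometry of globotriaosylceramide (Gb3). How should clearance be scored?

Here the regions are chemical classes. Non-hydroxylated Gb3 falls with treatment, like the cytoplasmic signal, while mono- and di-hydroxylated Gb3 persist like the bright cap. Nothing moves the opposite way, as it does in the root, but the total still makes the enzymes look too alike. Unlike stray dye, the persistent lipid is real storage and must stay in the report.

1. Acquire species with zero, one and two extra hydroxyls, each adding 15.9949 Da, across C16 to C26 chains.
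2. Normalise to internal standard and protein, then sum each class per mouse.
3. Compare the enzymes by their ratio of geometric means for non-hydroxylated Gb3, with a confidence interval.
4. Report each class and the total as a percentage of saline.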